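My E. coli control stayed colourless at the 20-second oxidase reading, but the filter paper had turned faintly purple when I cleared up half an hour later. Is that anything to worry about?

No, that's normal, and your E. coli is a valid negative. Oxidase reagent slowly oxidises in air and light, so the paper turns purple eventually even with no bacteria on it. Only colour that appears within your method's reading time counts, usually 10 to 30 seconds.

Provided your positive control turned purple promptly, your results stand and nothing needs repeating. Keep the reagent away from light, and replace it if it is already blue or purple before use.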